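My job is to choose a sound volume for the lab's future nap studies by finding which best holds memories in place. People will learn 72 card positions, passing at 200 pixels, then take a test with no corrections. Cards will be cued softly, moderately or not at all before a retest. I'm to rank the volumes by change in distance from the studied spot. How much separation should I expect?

The pass mark lets each memory come to rest some way from the point I'm measuring from. In that arrangement, movement outward counts as loss, movement inward counts as gain, and movement across barely counts. Treatments that permit quite different amounts of wandering can then get similar averages.

Take a card remembered 100 pixels off. Sideways slips of 20 and 40 pixels add only about two and eight pixels of error. The sounds probably sustain the remembered spot, having no way to convey the correct one. So I expect the volumes may bunch together, and I could recommend the weaker setting in the belief that it makes no difference.

I'll base the ranking on how far each card moves between its pre-nap and post-nap placements. Baseline misses over two standard deviations above a person's mean come out, and I'll match the three sets on baseline error. Before separating conditions, I need mean movement to be smaller than mean retest error in most people, or I'll keep error as the outcome. A clearer ranking isn't guaranteed. For each volume, I'll give the lab the reduction in movement relative to uncued cards, with final accuracy in the next column.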